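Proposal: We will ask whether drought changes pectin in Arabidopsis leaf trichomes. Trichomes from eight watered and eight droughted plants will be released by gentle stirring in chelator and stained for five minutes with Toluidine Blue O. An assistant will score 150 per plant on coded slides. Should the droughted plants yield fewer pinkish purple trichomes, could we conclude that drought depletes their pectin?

Review: Scoring colour by eye invites worries about observer bias, but the coded slides deal with that. My concern is that the signal depends on passage through a barrier that may differ between groups. When passage is restricted, an assay can read negative with everything it seeks still present. Lipid transfer between cultured cells can likewise be missed when a fine-pored insert separates them, possibly because the insert stops the larger carriers.

Your barrier is probably the undamaged trichome wall. After five minutes, most gently stirred trichomes are still clear or faint despite containing pectin. If drought merely made walls less permeable or less fragile, you could report a depletion that does not exist.

Five minutes suits vortexed trichomes, but stirred ones should get about an hour. Please pilot both groups at 5, 30, 60 and 120 minutes in 0.01% dye in the dark. Adopt one time, of at least an hour, at which neither positive fraction is still climbing. Propose pectin loss only if prolonged staining and Ruthenium Red are both weak, and budget for chemical confirmation.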